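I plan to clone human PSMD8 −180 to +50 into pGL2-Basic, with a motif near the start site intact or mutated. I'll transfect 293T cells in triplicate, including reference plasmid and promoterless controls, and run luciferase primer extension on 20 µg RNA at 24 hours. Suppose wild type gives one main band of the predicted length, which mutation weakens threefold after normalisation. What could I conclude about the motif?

Primer extension maps an RNA's 5′ end by product length and measures its abundance by band intensity. A luciferase primer selects the reporter transcripts, and the reference corrects for transfection and recovery. A short promoter on a plasmid could start transcription somewhere unnatural, but that would give bands of unexpected length. Your single main band is where you predicted, and both constructs share the same plasmid context.

You can conclude that the motif is a positive element in this PSMD8 promoter, needed for full levels of correctly initiated RNA in 293T cells. Mutating it reduces that RNA to about a third, while the remaining transcription still uses the same start site.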